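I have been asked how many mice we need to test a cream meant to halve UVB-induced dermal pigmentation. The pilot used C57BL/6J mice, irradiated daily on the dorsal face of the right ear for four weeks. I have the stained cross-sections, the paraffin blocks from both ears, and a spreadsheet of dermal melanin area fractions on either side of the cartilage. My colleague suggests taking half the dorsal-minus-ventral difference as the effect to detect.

What catches my eye is that the reference is the back of an irradiated ear. In this strain, dermal melanin on the shaded face can drop below normal as the exposed face darkens, leaving the total about where it was. The spreadsheet's difference would count that drop as extra gain. With equal baselines and a conserved total, it is twice the real increase. Sample size goes with the inverse square of the effect, so at a given variance I could order a quarter of the mice we need.

I therefore need unirradiated animals before I can give a number. The left ears are only a secondary control, since systemic treatments can darken a shielded ear.

1. I will obtain matched, sham-irradiated mice, repeating the pilot if necessary, and stain and threshold their sections alongside the treated ones.
2. I will outline the epidermis and dermis on each side of the cartilage.
3. I will record area fraction and melanin-positive area per millimeter of ear length. The latter adds across faces and is not diluted by thickening.
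4. I will average within each mouse, then calculate the dermal group means: E and S for exposed and shaded faces, and E0 and S0 for the corresponding sham faces.
5. I will calculate E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals, and repeat for the epidermis.

The effect to detect is then (E − E0)/2, with the variance taken from exposed-face values between animals. The cream experiment needs shams and all three comparisons too, because a paler exposed face could reflect an altered distribution with no less pigment overall.

The evidence for the shaded-face drop comes from one laboratory, so our own S/S0 will tell me how much it matters at our dose.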